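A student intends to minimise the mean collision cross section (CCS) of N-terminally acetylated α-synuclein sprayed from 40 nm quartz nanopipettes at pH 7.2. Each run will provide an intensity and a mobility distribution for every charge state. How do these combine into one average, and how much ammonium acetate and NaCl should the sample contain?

Each charge state z contributes intensity I(z) and average cross section Ω(z), so mean CCS = ΣI(z)Ω(z)/ΣI(z).

Highly charged ions are generally more extended, so moving intensity towards them raises the mean. For this disordered protein with oppositely charged ends, raising ionic strength can do exactly that, even with ammonium acetate alone. With NaCl, the direction reflects expansion in solution, rather than sodium adducts.

Adding salt to shrink the ions can therefore enlarge them. Use 20 mM ammonium acetate without NaCl, and confirm the direction with one higher-salt sample.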